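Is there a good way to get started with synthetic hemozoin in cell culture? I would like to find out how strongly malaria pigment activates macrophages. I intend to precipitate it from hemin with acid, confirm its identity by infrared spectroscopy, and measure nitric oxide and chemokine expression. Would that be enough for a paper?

You also need to establish whether your powder behaves like natural pigment. Adding acid quickly or without stirring gives aggregates of roughly 0.1 µm crystals. Weight for weight, these stimulate more than parasite-sized synthetic crystals in at least one mouse macrophage line, yet both show the characteristic infrared bands. For primary or human cells, you would have to establish the ranking yourself.

Make the material this way:

1. Gently stir 500 mg hemin in 100 ml degassed 0.1 M NaOH for 30 minutes.
2. Keep stirring while adding propionic acid dropwise over 20 minutes, to about pH 4.
3. Leave it unstirred for 18 hours at 70°C.
4. Give it three 3-hour washes in 0.1 M sodium bicarbonate, alternating with water.
5. Wash alternately with methanol and water three times, then vacuum-dry over phosphorus pentoxide.

Look for uniform 0.8–1.0 µm crystals by scanning electron microscopy. In Cu Kα powder diffraction, the (031) and (131) peaks should be about 0.3° wide at half height, depending on the instrument.

Test any questionable batch against a size-verified one at 5, 25 and 50 µg/ml, with and without 100 U/ml IFNγ. Measure your chemokines as well as 24-hour nitrite, which misses some differences and may not rise in human monocytes. Switch to the verified batch if they repeatedly disagree. If both respond and agree, yours is acceptable for that readout alone.

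The comparison that matters most for a claim about malaria is with natural pigment at equal heme doses. Matching its dimensions does not ensure matching its activity, and synthetic material does not necessarily exaggerate. Acid-precipitated hemozoin of undetermined size can yield less nitric oxide in IFNγ-treated mouse macrophage lines, and can miss the IL-1β and MMP-9 rise natural pigment causes in human monocytes.

Use your batch for the endpoints where the two match. For the rest, publish the discrepancy and repeat the key experiments with natural pigment.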